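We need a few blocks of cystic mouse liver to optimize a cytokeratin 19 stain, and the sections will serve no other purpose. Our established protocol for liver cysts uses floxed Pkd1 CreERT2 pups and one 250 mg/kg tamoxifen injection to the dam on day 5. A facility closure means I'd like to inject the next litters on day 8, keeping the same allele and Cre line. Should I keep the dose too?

Most people would keep the dose and simply move the injection, and here that is right.

Changing the day causes trouble when you need substantial kidney deletion or want to compare phenotypes across induction ages. In kidney, measured Pkd1 deletion goes from a fifth or more of floxed alleles on days 1–2 to around 1% on days 8–10. That work calls for early induction and a measurement of the locus for every day used, able to detect 1% or less after week one. It also needs calibrated junction assays throughout, as those percentages rest on copy ratios that register persisting excised circles as undeleted DNA.

You need only liver sections with cysts in them, and liver cyst formation does not fall off noticeably with induction between days 5 and 10. The exact deleted fraction has no bearing on which antibody dilution works best.

1. Genotype as usual, weigh the dam, and give the single 250 mg/kg injection on day 8 under your approved protocol. Monitor her and the litter as you normally would.
2. Allow your customary interval for cysts to develop. Keep a Cre-negative littermate to supply normal bile ducts.
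3. Take thin slices from several lobes, and fix and embed them just as you will the specimens for which the stain is intended.
4. Stain one section per block with hematoxylin and eosin, and choose blocks with well-preserved cyst linings.
5. On serial sections, try your retrieval conditions against a dilution series of the primary antibody. Include a section without primary antibody.
6. Choose the condition that stains bile ducts and cyst epithelium clearly while leaving hepatocytes clean, and repeat it on a second block.

Go ahead and book the day 8 injection at 250 mg/kg.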